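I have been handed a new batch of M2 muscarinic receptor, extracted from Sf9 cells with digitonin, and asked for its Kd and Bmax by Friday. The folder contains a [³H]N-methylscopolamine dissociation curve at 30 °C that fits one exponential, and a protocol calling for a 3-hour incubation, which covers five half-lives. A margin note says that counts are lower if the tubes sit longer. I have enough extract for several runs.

Before I accept 3 hours, I need to know where those falling counts end up. My instinct is to blame denaturation, but binding in this preparation peaks around 20 minutes, drops, and then holds steady from 9 to 21 hours. Ongoing inactivation would keep eroding it. The sites seem instead to shift slowly toward lower affinity, although the mechanism is unproven. A single-exponential dissociation curve cannot exclude that shift, so counting half-lives does not protect me. At 3 hours I would overstate affinity, capacity, or both.

I will therefore plan on 15 hours at 30 °C, expecting a Kd near 10 nM. To confirm the timing for this batch, I will follow specific binding at 1, 10, and 100 nM, sampling frequently through the first hour and again at 3, 6, 9, 15, and 21 hours. Any early flat stretch may just be the peak.

I will accept 15 hours if it lies on a stable, nonzero plateau at all three concentrations and those values match a separate saturation curve. The tubes go in tonight.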